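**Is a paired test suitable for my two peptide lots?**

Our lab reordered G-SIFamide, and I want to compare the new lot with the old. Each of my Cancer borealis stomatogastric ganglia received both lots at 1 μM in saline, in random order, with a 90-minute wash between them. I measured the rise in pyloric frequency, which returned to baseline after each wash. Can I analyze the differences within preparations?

Data like these arise when a peptide reversibly speeds an ongoing rhythm, letting one ganglion report on both treatments. Reuse becomes a problem with G-SIFamide after exposure in hemolymph or at 10 μM in saline, which suppresses later gastric mill activation for hours. You used 1 μM in saline, which causes no detectable desensitization, and the pyloric response is spared in any case.

Go ahead with pairing. Subtract the old lot's frequency increase from the new lot's for each ganglion, run a paired t-test, and report the mean difference with its confidence interval.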